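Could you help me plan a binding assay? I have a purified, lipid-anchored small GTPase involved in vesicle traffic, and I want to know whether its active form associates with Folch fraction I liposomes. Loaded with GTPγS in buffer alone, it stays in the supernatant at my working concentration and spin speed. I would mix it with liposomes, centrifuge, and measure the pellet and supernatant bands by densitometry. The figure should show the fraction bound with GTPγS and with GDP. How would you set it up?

Ordinary co-sedimentation will answer this.

The assay misleads when activation makes a protein pellet by itself. Farnesylated human GBP1 does that with GDP·AlFx: it coats brain polar lipid liposomes but mostly forms free polymers beside Folch, and both products end up at the bottom of the tube. Labs report differing results on that lipid preference, so people making GBP1 coats need to check their own material by electron microscopy. Your protein stays soluble when activated without lipid, so its moving into the pellet with liposomes shows binding.

1. Prepare the Folch liposomes in your assay buffer, following your normal procedure for vesicles that sediment well.
2. Load one portion of protein with GTPγS and another with GDP. Spin both beforehand to remove any debris from storage.
3. Mix each portion with a series of liposome concentrations, including zero. Hold the protein at your working concentration, and keep the buffer and volume the same throughout.
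4. Incubate all tubes for the same time at the same temperature, then centrifuge at your usual speed.
5. Remove each supernatant promptly. Resuspend each pellet to the same volume as its supernatant, without washing, since washing can release weakly bound protein.
6. Run equal volumes on SDS-PAGE, stain, and measure the bands within the linear range of the stain.
7. Calculate pellet intensity divided by the sum of pellet and supernatant intensities. Subtract the matching zero-lipid value to allow for carryover.
8. Repeat with independent liposome preparations, and plot the corrected fraction against lipid concentration for both nucleotides.

You are asking about association, so there is no need to image how the protein is arranged on the surface. Keep the Folch liposomes, and report the lipid-dependent pellet fraction as bound protein.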